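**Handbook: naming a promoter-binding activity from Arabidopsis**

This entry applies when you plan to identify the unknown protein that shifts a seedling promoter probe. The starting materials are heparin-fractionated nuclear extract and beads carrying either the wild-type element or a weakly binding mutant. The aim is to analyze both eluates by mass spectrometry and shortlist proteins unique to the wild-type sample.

Pilot a supernatant swap first. One pass can bury the factor in background and leak it into the control, where subtraction discards it.

1. Split extract between the bead types, then move each supernatant to an equal volume of fresh, opposite beads. Wild-type beads deplete the final control of factor, and the first round may also remove sticky proteins.
2. Compare all four eluates by gel shift and silver stain, since your extract might do equally well with one pass.
3. Adopt swapping if background or control activity falls and most wild-type activity remains. Otherwise, use one pass. Rank candidates by spectral count.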